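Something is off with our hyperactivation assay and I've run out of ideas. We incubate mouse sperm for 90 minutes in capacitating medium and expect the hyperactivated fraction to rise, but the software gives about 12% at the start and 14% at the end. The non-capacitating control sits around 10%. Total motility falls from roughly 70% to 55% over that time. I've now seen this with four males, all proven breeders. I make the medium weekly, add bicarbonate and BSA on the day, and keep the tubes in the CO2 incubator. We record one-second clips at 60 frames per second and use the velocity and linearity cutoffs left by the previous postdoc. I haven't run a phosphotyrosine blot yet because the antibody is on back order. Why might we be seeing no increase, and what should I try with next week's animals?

I suspect the inherited cutoffs, which may assume another frame rate or species. Watch your existing 90-minute clips for deep, asymmetric bends. If these cells are scored as ordinary, check the calibration and track breaks, then reset the cutoffs against hand-scored cells.

If the bends are absent, check chamber depth and then the medium. Hyperactivation needs room, so use 80 to 100 µm at 37°C. Confirm about 2 mM calcium, 25 mM bicarbonate and pH 7.4 after equilibration in 5% CO2, with caps loose.

Next week, split each male between your medium and commercial HTF with 4 mg/mL BSA from a fresh lot, recording at 0, 60 and 90 minutes. Collect without bicarbonate or BSA for a true baseline. A rise only in HTF implicates your medium or BSA. If neither responds, test fertilisation by IVF.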